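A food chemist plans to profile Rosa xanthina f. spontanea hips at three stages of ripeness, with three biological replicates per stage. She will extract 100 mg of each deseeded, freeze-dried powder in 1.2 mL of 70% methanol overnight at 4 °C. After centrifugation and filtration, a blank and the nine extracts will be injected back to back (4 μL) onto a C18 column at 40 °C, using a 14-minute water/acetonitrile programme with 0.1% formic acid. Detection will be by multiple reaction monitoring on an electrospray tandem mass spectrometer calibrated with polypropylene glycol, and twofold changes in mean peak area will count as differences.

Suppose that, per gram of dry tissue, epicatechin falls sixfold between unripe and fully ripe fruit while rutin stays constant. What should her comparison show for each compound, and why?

Equal dry masses go into equal volumes, so each compound's peak area should follow its content per gram, provided recovery and response stay similar across stages.

Ripening could change ion suppression, but the sugars and acids that change most elute near the solvent front on C18, well before epicatechin and rutin. Co-eluting phenolics may shift the responses somewhat, but it would take a twofold bias to create a rutin difference, or a threefold opposing bias to hide the epicatechin fall. Neither is likely. Drift is an even smaller concern over ten injections lasting roughly two and a half hours.

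The extracts are concentrated, so abundant epicatechin could exceed the linear range and understate the fall. Compressing sixfold to below twofold would require severe saturation, although a diluted unripe extract is worth injecting if she wants to quote the exact ratio.

She should see epicatechin's mean area in ripe fruit fall to roughly one sixth of the unripe value, clearly passing her threshold, while rutin's ratio stays near one and is not flagged. Each compound is compared with itself, so its response factor largely cancels. Polypropylene glycol calibrates the mass axis, so these are relative changes rather than concentrations.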